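When is a second assay really a second opinion? I have been reading about mutant potassium channels that withstand two methods of removing a lipid they need. That suggests tighter binding, yet they apparently require more lipid than normal. Possibly slow lipid exchange fools both methods. Tests open to a single fault may amount to one test.

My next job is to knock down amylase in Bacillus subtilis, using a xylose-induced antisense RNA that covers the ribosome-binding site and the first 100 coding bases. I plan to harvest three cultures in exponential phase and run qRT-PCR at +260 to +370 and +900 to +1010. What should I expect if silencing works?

Both readouts need a local event to spread, so if it stays local, both will miss it. Like the two depletion methods, they could agree on the wrong answer, and I would call a good construct dead. The resemblance is only in the logic.

So I could see two drops, or hardly any change. In staphylococci, antisense can remove the signal at its binding site yet spare downstream RNA, possibly as a cleavage fragment. Findings vary among labs, and in Bacillus this is only a suspicion.

To settle it, my primary amplicon will span the boundary, from a primer around +20 to one around +180, a site absent from the antisense and its plasmid. If all three signals fall, the loss extends along the message. If only this one falls, I will report a local loss.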